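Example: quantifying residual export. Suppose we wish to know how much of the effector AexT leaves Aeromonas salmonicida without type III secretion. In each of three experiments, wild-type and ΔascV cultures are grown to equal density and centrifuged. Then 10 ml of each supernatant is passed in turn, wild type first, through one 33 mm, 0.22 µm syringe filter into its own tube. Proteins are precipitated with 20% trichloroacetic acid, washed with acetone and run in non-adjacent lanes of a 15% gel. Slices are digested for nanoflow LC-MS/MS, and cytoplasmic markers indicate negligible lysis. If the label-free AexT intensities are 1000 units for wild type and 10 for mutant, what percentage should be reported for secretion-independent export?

The arithmetic gives 10/1000, or 1%, but calling that export assumes that the AexT in the mutant tube came from mutant cells. If the figure were wrong despite clean controls, the cause would be something those controls cannot see. Cytoplasmic markers test for lysis, and non-adjacent lanes guard against spillover in the gel. Neither detects wild-type supernatant entering the mutant sample before precipitation.

The shared filter provides exactly that route. A 33 mm syringe filter retains liquid in its membrane and housing, roughly 0.1 ml after an air purge and several times that without one. The mutant supernatant then flushes this liquid into its own tube. Explaining the whole signal requires only 1% of 10 ml, which is 0.1 ml, so the expected carryover is as large as the measurement. Some AexT might stick to the membrane, but that cannot be relied on to clear the retained liquid. Because the order is always the same, all three experiments would reproduce the artefact, and the transferred supernatant would bring almost no cytoplasmic markers with it.

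Carryover on the nanoflow column could add to this if mutant digests follow wild-type ones. Its size depends on run order and washing, which are not stated, whereas the filter transfer is built into the procedure.

No percentage should be reported as secretion-independent export from these data. The mutant signal is about 1% of wild type, which is at most a rough upper bound, and it is likely to be largely or entirely wild-type carryover. The true value could be zero. The experiment should be repeated with a fresh filter and syringe for every sample, injecting mutant digests first and running blanks. Passing 10 ml of sterile medium through a filter just used for wild type would measure the artefact directly, and a reading near 10 units would account for the original result.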